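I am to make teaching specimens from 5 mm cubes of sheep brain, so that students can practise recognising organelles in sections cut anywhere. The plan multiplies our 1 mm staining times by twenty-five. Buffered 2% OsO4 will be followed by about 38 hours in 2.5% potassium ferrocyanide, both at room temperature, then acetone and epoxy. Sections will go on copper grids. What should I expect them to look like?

The multiplier treats every step purely as a journey to the centre. But a solution keeps reacting with the outer material throughout that journey. Where its action includes taking something away, allowing enough time for the deepest part can leave the shallowest depleted.

Ferrocyanide can take away deposited osmium, starting at the faces of the block, and this plan has no later osmium bath. I should therefore be prepared for pale outer sections and perhaps pale cuffs around vessels. Very long exposure can even disintegrate brain, though evidence on the onset is too thin to say whether 38 hours would. Students might learn to regard extracted tissue as normal.

Going back to 90 minutes would risk poorly contrasted centres, so I need a duration established for the ferrocyanide itself. Labs have no agreed maximum. Since 17–22 hours with more osmium afterwards can work well at 2 mm, I could cut smaller cubes and follow such a validated protocol from start to finish.

If the cubes must stay large, I will confirm osmium penetration, then try 1.5, 6, 12, 18 and 24 hours with matching downstream steps. After viewing outer and central sections in the electron microscope, I will pick the earliest time at which both show recognisable organelles.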